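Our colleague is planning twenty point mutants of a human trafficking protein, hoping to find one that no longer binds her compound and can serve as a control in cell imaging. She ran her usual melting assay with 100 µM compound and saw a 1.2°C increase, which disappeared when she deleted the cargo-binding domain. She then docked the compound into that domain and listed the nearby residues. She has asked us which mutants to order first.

Hold the order until she has tested 100 µM CHAPS on both constructs and shown saturable binding independently. Her mutants presume a pocket, yet a detergent adhering to a hydrophobic domain can give the same small, deletion-sensitive shift. She should compare compound and CHAPS against matched vehicle, checking direction and size herself, since detergents also lower Tm and other groups' findings vary. If surface plasmon resonance plateaus at plausible stoichiometry and binding requires that domain, mutagenesis is justified. Otherwise, she has no established site to mutate, and docking cannot supply one.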